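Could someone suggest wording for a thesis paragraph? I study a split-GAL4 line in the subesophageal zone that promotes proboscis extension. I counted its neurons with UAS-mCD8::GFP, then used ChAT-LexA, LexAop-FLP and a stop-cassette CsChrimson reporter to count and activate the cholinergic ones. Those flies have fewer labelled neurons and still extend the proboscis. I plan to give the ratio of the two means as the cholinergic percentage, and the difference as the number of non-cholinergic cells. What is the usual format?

Report the two counts separately, each with its genotype, spread and sample size, and leave out the percentage and the difference until you have measured composition in the parent flies.

Your calculation treats the CsChrimson cells as a subset of the GFP cells. However, a flip-out genotype with a different reporter can apparently label many additional neurons, to the point where transmitter intersections total close to twice the parent. This would exaggerate your cholinergic share and understate the rest. The evidence is too thin to give a correction factor, and insertion site and leak are only possible causes. Here is how to check your line.

1. Give priority to ChAT in situ hybridisation in the parent GFP genotype, because ChAT antibody labels cell bodies poorly. In each fly, divide the number of ChAT-positive GFP cells by all GFP cells. You can also subtract within these specimens.
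2. Count the parent and the ChAT, Gad1 and VGlut intersections under the same conditions. One intersection being smaller than the parent does not show that it fits inside it.
3. Total the intersections. If they exceed the parent by more than counting error, you have overlap, outside cells or both. An equal total is inconclusive, as omissions can balance additions.
4. Use GABA staining to assess purity in the Gad1 intersection and overlap in the other two. Suspect outside labelling if classes that do not overlap still outnumber the parent. Multiplying a count by its purity will not tell you which cells belong to the parent.
5. Compare soma positions, projections and brightness across genotypes, and inspect flies lacking FLP or one hemidriver for leak.

For the behaviour, write that activating "the split-GAL4 and ChAT-LexA intersection" evokes proboscis extension, and acknowledge that neurons outside the counted parent pattern could contribute.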